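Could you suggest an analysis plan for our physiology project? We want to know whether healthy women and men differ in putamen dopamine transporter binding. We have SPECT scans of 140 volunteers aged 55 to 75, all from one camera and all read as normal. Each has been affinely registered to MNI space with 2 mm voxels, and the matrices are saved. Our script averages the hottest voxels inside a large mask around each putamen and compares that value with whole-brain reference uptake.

Most people would first average the hottest 10 mL in everyone and compare the groups. That could create a sex difference from head size alone. Affine registration brings all heads to one size, but striatal volume grows only as intracranial volume to the power of about 0.4. Smaller heads, more common among women, therefore arrive in the template with oversized striata. A fixed count captures only their hottest core and inflates the specific binding ratio (SBR). Let the count follow the expected striatal size instead.

1. For each volunteer, calculate DET = |det(A[:3,:3])|, with A mapping native millimeters to template millimeters. Strip out voxel-size scaling, and invert A if it was saved the other way around.
2. Confirm that smaller heads give larger values. Expect about 1.4, with a range of roughly 0.9 to 2.0.
3. Make the essential change by selecting **N = round(1250 × DET^0.6)** voxels per side. Here 1250 is 10 mL on your grid, and 0.6 is 1 − 0.4. Both masks must hold comfortably more than the largest N.
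4. Calculate SBR = (mean of those voxels / reference uptake) − 1, and compare the sexes on these values.
5. If you also flag individuals as abnormal, use their lower side and derive new limits, since normal SBR will fall by about a tenth.
6. Regress SBR on DET with both fixed and scaled counts. The positive relationship should weaken, and the spread should narrow.

Some dependence will probably remain. The exponent comes from whole-striatum MRI in older adults and may undercorrect the putamen, and experience across cameras is limited. Inspect the remaining slope within each sex before interpreting a small difference between women and men as biology.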